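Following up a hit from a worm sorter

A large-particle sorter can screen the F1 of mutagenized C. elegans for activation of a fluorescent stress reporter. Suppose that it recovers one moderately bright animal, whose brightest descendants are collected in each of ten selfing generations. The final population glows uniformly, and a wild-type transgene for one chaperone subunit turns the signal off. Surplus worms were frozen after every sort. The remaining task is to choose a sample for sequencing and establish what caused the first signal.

Choose the earliest unbackcrossed sample, sequence it with the parental reporter strain, and retain heterozygous variants.

A sorting gate selects just as a drug does. An F1 can pass it because two recessive mutations each remove one working copy of a gene in the same complex. If one gives a bright signal when homozygous, repeated sorting fixes it. The other, if its homozygotes are dead or sterile, can then dwindle away. Uniform fluorescence and single-gene rescue therefore describe only the final population.

Keep protein-altering and splice variants, including those in essential genes, those at low allele fractions and those missing from later sorts. Narrow them by mapping, then test every one by RNAi in the parent, even after the chaperone scores. A failed knockdown rules out nothing.

How often partners vanish is unknown, so test your own case. Rebuild the leading allele and measure both zygosities. If heterozygotes glow like the founder, stop. If they stay dim, run many double and single heterozygotes through the original gate, looking for a pair that passes only together. Balance any lethal partner.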